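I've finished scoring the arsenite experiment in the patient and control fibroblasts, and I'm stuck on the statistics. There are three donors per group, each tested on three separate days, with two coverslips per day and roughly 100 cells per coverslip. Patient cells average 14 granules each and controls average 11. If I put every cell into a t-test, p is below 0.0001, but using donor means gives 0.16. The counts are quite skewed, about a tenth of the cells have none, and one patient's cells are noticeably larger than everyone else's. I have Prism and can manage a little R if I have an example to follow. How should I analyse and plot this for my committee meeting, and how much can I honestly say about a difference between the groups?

Use the donor means, with three per group. Cells from one person aren't independent, so the tiny p value is pseudoreplication, and 0.16 is the one to report.

1. Average each coverslip, then each day, then each donor. Run Welch's t-test in Prism and report the difference with its 95% confidence interval. Keep the zeros, as skew matters little after averaging so many cells.
2. Make a SuperPlot, with cells as faint dots, day means as small symbols and donor means as large ones, coloured by donor.
3. Check granules per unit cell area, since your larger cells could explain the difference. Keep that donor in, and show the percentage of positive cells too.
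4. For an optional count model, load glmmTMB in R and run `glmmTMB(count ~ group + (1|donor/day/coverslip), family=nbinom2, data=d)`, with one row per cell. Adding `offset(log(area))` to the formula models density. With six donors, its p values may be optimistic.

You could tell the committee: "Patient cells averaged about 27% more granules, but with three donors per group the difference is inconclusive (p = 0.16), and cell size may contribute."

More donors will help far more than more cells, so bring a rough power calculation based on the variation between donors.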